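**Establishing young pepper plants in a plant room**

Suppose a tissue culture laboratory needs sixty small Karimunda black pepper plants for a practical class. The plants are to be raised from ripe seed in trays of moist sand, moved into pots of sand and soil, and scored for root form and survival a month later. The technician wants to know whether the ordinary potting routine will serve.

It will. Heavy losses arise when pepper somatic embryos are converted in liquid medium with 3% sucrose: taproots are weak and about half the plantlets die in hardening, which conversion in 3% glucose largely prevents. These plants, however, are seedlings germinated in sand. They develop on their own seed reserves and never meet a culture medium, so the choice of sugar does not arise. Lift the seedlings once they have true leaves, pot them in the usual mix, water them in, and score them after a month.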